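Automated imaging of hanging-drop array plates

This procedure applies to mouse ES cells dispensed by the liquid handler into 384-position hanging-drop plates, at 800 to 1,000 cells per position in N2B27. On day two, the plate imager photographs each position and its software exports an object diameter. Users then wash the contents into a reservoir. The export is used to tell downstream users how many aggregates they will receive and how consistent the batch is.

1. Turn off any "largest object only" setting. These drops typically hold several aggregates of mixed sizes. One object per position suits drops with serum and LIF, or N2B27 in round-bottomed wells, but here it undercounts and makes the batch look larger-bodied and more even than it is.
2. Inspect images of about ten intact drops by eye, and average the counts to obtain k. Evidence on this behaviour is scant, so our plates need their own value.
3. Adjust magnification, field coverage and minimum object size until the software finds what you found. Small aggregates are part of the batch.
4. Export every diameter and each position's count, because a mean conceals the spread.
5. Quote yield as filled positions × k × fraction recovered, then count the reservoir. A big deficit points to fusion, loss or too strict a threshold.
6. Move users who need matched aggregates to non-adherent, round-bottomed 96-well plates, where the cells merge into one. For elongation work, begin near 300 cells per well, and check for single aggregates at 48 hours.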